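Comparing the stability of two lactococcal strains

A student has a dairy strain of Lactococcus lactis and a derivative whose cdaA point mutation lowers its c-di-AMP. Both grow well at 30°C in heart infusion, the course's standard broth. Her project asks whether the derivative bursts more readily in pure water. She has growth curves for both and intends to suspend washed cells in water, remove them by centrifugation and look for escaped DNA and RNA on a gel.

The last broth the cells grow in can decide her answer. Heart infusion, like glucose-M17, can leave a fragile mutant looking sturdy. She should reserve these media for maintenance, inoculate both strains 1:100 into unsalted glucose-yeast extract broth, and harvest at an OD600 near 0.5. The mutant should then give the brighter bands. Separate mutant cultures containing 0.05-0.2 M NaCl serve only as rescue controls, because salt during growth reduces lysis even after washing. Few mutants have been examined, so she should first compare broths on a small scale.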